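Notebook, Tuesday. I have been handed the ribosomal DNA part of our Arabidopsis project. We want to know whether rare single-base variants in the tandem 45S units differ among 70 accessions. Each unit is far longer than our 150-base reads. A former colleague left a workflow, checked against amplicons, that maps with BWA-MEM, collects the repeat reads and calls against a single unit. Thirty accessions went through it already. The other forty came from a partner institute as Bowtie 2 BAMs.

I could feed those forty straight into the collection step, since everything gets realigned anyway. But realignment only sees what I collect, and Bowtie 2 has already decided that. Reads it placed on related fragments elsewhere would stay lost, while fragment reads placed in the array could pass as rare variants. I might mistake a processing difference for a difference between accessions.

So I need the raw reads, or I must group each entire BAM by name and convert it to paired FASTQ. Then I will remap everything to the whole genome with my colleague's exact aligner version, options and reference. Even a BWA reimplementation would need this, unless a subset processed both ways gave matching calls.

After that, I will extract within strict boundaries, keep multimappers and call against one unit. I will also align the reference copies and flag differing positions as possible artifacts.

Accuracy figures from human KIV-2 tell me nothing about this array, so I will check several of the partner's accessions against amplicons.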